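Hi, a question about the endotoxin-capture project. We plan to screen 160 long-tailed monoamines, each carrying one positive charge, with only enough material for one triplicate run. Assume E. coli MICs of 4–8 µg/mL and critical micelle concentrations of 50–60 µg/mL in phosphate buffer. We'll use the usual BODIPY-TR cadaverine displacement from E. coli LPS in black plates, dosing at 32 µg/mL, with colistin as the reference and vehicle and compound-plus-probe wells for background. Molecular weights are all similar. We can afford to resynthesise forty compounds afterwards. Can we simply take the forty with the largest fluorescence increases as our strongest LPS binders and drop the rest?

We begin with the signal. The probe is quenched when bound to LPS and brightens when released, so fluorescence roughly reports the fraction displaced. It can rank affinity only while that fraction still differs between compounds.

The MICs need not concern us, because there are no living cells in the well. Similar molecular weights make equal mass doses nearly equimolar. Our compound-plus-probe wells cover intrinsic fluorescence and direct effects on the dye, and 32 µg/mL is below the stated micelle concentrations, so free micelles are unlikely to dominate.

However, those micelle concentrations describe compounds without LPS. An anionic LPS aggregate concentrates cationic amphiphiles, and mixed assemblies can form well below the concentration at which the amines form micelles alone. As their tails insert, they can reorganise the aggregate, separate probe molecules and change the dye's surroundings. That can raise fluorescence without tighter binding, and the background wells cannot reproduce it because they lack LPS. Colistin gives us a reference response but does not control for this detergent behaviour.

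Now we estimate the dose. Assuming a molecular weight near 300, we have about 100 µM amine, against the few micromolar probe and LPS usual in this assay. That excess favours reorganisation and could also let both moderate and strong binders displace nearly all the probe. We cannot tell from the stated numbers how many would reach that ceiling, but among those that did, our ranking would reflect noise and dye environment. Triplicates would not recover the missing information.

Taking the brightest forty therefore risks discarding our best binders for good. We should spend the same material on triplicates at 16, 8, 4 and 2 µg/mL, which together use slightly less than triplicates at 32. We can then resynthesise the forty that give substantial, dose-dependent displacement at the lowest concentrations.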